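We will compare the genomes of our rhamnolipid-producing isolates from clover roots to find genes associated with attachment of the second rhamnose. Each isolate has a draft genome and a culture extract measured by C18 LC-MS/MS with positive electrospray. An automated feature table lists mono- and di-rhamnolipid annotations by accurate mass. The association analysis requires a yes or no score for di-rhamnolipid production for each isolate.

Phenotypes will be scored from chromatograms before any genes are tested. Mono-rhamnolipids can apparently gain rhamnose in the source, giving ions with correct di-rhamnolipid masses and sugar losses. Scoring from the table could therefore place mono-rhamnolipid producers in the wrong group and obscure the association.

1. We will confirm with standards that the gradient resolves the classes, with di-rhamnolipids normally eluting first.
2. For each isolate, we will overlay traces of ions with identical chains that differ by 146.0579 Da. A "yes" requires a separate di-rhamnolipid peak.
3. A weak heavy ion that only tracks a dominant mono-rhamnolipid peak will be logged as a probable artifact, and the peak provisionally assigned to the mono-rhamnolipid.
4. Because real di-rhamnolipids also lose sugar, we will check that assignment against standard retention times. Evidence for addition is limited, so we will also test whether pure mono-rhamnolipid at matched concentration generates the heavy ion. No intensity threshold will be used.

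Unresolved isolates will be excluded from the association. A "no" will mean undetected under these conditions, since such an isolate may still carry functional genes.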